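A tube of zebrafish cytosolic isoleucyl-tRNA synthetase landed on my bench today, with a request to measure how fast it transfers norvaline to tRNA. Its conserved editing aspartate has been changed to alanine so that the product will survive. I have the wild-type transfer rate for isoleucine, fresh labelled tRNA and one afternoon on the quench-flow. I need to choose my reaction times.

I should budget for the mutation itself costing up to about fivefold in speed. Distance from the synthetic site is no guarantee, and neither is the *E. coli* mutant's normal transfer. Direct evidence for slower transfer is narrow, so I'll check this protein with isoleucine first. Blank-corrected product at three wild-type half-lives, divided by that at forty, gives f, and k = −ln(1 − f)/t at the earlier time. That rate will guide my norvaline pilot. I'll compare both amino acids within the mutant, or I might blame norvaline for the mutation's effect.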